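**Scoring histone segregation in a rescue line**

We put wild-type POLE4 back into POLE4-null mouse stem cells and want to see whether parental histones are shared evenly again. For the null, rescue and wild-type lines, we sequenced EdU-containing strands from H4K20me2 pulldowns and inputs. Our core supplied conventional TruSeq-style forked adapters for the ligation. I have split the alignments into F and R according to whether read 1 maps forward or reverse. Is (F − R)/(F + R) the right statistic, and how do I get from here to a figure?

**Accepted answer**

Yes, that statistic suits your libraries. The sign of a SCAR-seq score depends on whether the read you count matches the nascent strand. People using IDT xGen UDI-UMI adapters need (R − F)/(R + F), because those are reported to deliver the complementary strand. You ligated conventional forked adapters and counted read 1 from the EdU-containing strand, so you have nothing to reverse.

For mouse stem cells, I would begin by tiling the genome into 1 kb windows and expressing F and R as counts per million. Replace each value with a running mean that takes in 30 windows to either side, and do the same for the inputs. Subtract forward input from forward signal and reverse input from reverse signal, clipping at zero. Keep a window only if at least one strand has 0.3 counts per million or more.

Now apply **(F − R)/(F + R)**. Centre the windows on initiation zones from Okazaki fragment sequencing, and plot the mean score against distance, with one curve for each cell line. A curve that climbs from negative to positive as it crosses the centre indicates leading-strand enrichment. One that falls from positive to negative indicates lagging-strand enrichment.

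Your null line doubles as the usual control of known bias, since losing POLE4 shifts H4K20me2 moderately towards the lagging strand. Expect a falling curve for it and a nearly flat one for wild type. If the added gene restores balance, the rescue curve should move towards wild type.

Be careful with the figure legend, though. A flatter curve shows more even sharing, which could come from recovered recycling to the leading strand or from histone loss on the lagging strand. If you want to claim that recycling itself has recovered, measure H4K20me2 on nascent chromatin using ChOR-seq with spike-in normalisation.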